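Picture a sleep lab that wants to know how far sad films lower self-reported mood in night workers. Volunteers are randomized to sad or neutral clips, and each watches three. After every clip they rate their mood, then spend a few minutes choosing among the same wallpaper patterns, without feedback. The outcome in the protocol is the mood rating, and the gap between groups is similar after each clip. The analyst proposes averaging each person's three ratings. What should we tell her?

Tell her to average all three and compare the groups as planned, with one mean per person. When would we favor the first block? We would do so if we were testing mood's effect on those repeated choices, because that effect can shrink even while each new clip moves the ratings. But look at her outcome. It is the rating itself, and the gap holds across clips. The wallpaper choices never enter her test. Dropping the later ratings would just discard measurements that help reduce noise.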